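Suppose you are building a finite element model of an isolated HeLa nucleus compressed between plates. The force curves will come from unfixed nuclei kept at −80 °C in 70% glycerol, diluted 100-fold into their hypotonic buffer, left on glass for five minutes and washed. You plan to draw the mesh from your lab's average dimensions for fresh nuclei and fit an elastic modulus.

**Will the mesh match the specimen?**

No. Under these conditions, stored HeLa nuclei are about a quarter narrower and a third shorter than fresh ones, despite being back in their original buffer. An oversized mesh misrepresents both strain and contact area, which distorts the fitted modulus.

**Where should the geometry come from?**

Start with each compressed nucleus's own optical width and its height from atomic force microscopy. Use both in a contact model that includes adhesion. Image a few nuclei in three dimensions, looking for calculated and imaged contact radii within about 15% of each other. You can still model a softer periphery around a stiffer core, since that pattern survives storage.

**Can the fitted modulus stand for fresh nuclei?**

That is unknown, because the effect of storage on absolute stiffness is unsettled. Build the mesh from the stored nuclei's measurements, report the modulus as belonging to stored nuclei, and compare it only with values from the same storage history and buffer.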